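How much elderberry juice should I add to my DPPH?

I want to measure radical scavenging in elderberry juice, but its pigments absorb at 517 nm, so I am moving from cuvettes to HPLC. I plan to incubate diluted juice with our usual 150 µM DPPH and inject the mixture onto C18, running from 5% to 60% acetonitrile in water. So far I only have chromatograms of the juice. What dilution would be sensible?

Your radical will enter the column in 95% water, and that matters more than the juice dilution. Such gradients turn DPPH into its reduced form, DPPH-H, so 150 µM will probably leave no peak even without juice.

First run DPPH alone in methanol, from 0.5 to 3 mM in 0.5 mM steps, using your intended gradient and injection volume. Leave out the acid you might normally use for anthocyanins. Divide the radical area at 517 nm by the area of the earlier DPPH-H peak at 330 nm, and plot this against concentration. Pick a concentration on the flat part, making sure the detector is not saturated. A reasonable first guess is 2.5 mM, although the evidence for that number is narrow and your curve takes priority.

To get 2.5 mM, add one volume of juice to five volumes of 3 mM DPPH. Try neat juice and serial dilutions, with a matching solvent control. Percent inhibition is 100 × (control area − sample area)/control area. Repeat the DPPH series whenever the column, gradient or injection volume changes.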